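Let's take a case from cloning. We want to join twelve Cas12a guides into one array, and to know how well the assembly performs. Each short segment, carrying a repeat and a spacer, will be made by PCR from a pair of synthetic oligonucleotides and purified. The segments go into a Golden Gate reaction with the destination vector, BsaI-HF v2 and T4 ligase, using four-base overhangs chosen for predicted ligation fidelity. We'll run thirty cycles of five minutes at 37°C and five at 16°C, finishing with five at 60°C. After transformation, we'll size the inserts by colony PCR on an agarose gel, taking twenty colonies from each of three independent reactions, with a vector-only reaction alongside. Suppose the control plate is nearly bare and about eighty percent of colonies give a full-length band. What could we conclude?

The nearly bare control tells us that vector background is low. Could a full-length band hide a wrongly joined array? Misligation usually drops or adds segments, changing the length. Keeping twelve in the wrong order would require several compensating misjoins between overhangs chosen to discriminate, which should be rare. Point mutations are invisible on a gel, but they come mainly from oligonucleotide synthesis or PCR and do not reflect joining performance, and we would routinely sequence the clone we keep. We can conclude that the assembly works efficiently, with roughly four in five colonies carrying a complete twelve-guide array, so picking a few should give us full-length candidates.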